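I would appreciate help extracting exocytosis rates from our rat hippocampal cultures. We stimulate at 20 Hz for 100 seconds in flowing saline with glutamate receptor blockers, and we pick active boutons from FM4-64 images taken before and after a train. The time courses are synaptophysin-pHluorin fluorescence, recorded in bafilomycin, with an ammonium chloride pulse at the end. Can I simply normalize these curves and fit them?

FM4-64 loss keeps pace with exocytosis only when the dye escapes before the fused membrane is retrieved. Flow alone does not ensure that. When rates come from destaining, one therefore keeps Advasep-7 or Captisol flowing during the train and, since results vary between labs, checks that FM2-10 destains no faster.

Your rates come from pHluorin, however, and FM4-64 only tells you where to measure. The reporter brightens when a vesicle opens and loses its acidity, so no dye has to leave a membrane. Bafilomycin then keeps retrieved vesicles bright by preventing reacidification. You need no scavenger, and the usual analysis is appropriate.

1. Align the images, place regions over your chosen boutons, and subtract local background. Confirm that red fluorescence does not leak into the green channel.
2. Average the frames before stimulation to obtain F0. Inspect this period for drift, because spontaneous fusion produces a slow rise in bafilomycin, and correct for it if necessary.
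3. Calculate (F − F0)/(Fmax − F0), where Fmax is the signal in ammonium chloride. This estimates the fraction of reporter-bearing vesicles that have fused at least once.
4. Check that the signal holds after stimulation ends. A decline beyond bleaching suggests that reacidification is incompletely blocked.
5. Fit the rise to A × (1 − exp(−kt)), with t measured from the first stimulus. Here A estimates the recycling fraction, and k is the rate constant for its first fusion. Inspect the residuals, and report rates over successive windows if one exponential fits poorly.
6. Summarize the boutons within each coverslip, and repeat across independent cultures.

At this frequency, the readily releasable pool is used up in the first few seconds. Your fitted k will therefore mostly describe how quickly reserve vesicles are brought into use.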